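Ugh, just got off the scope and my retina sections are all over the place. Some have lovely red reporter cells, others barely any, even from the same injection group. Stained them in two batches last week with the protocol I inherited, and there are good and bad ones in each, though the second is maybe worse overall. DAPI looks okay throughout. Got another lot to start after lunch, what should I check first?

First check whether the good and bad sections sort by eye. With variation in both batches and decent DAPI, my best bet is uneven injection or sections that missed the transduced patch, especially with subretinal delivery.

Before lunch, coverslip a few unstained sections from good and bad eyes in PBS and image them at identical settings, ideally beside their stained neighbours.

- If whole eyes are dim before staining, suspect delivery or fixation. Check the injection notes and fixation times, and scan across each eye before writing it off.
- If brightness changes steadily through one eye, you are probably moving out of the injected area. Sample at matched positions.
- If unstained sections are bright but their stained neighbours are dim, the protocol is responsible. Look for peroxide, methanol, acetone or heat retrieval, which can all damage fluorescent proteins. Drop the step if it isn't needed, or photograph first.
- If the loss follows particular slides or their edges, suspect drying or poor coverage. Use a level, humid chamber and 200 to 300 microlitres per slide.

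I wouldn't read much into the second batch yet, as it may just contain poorer eyes. This afternoon, run only a few slides, including one from a known good eye, and hold the rest until you've seen them. If native signal stays weak, add an anti-RFP antibody that recognises your reporter, with a far-red secondary.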